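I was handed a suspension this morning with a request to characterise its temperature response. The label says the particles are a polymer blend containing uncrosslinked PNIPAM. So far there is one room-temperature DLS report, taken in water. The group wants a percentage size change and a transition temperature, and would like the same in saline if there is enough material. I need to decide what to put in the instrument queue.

My first thought is one long scan with generous holds, but that assumes each temperature has one size. Here, the speed of crossing roughly 32–35 °C sets the hot size, and sitting in hot water doesn't erase it. I could turn a reduction of about half into a few percent just by being patient. The fast measurement therefore comes first.

1. I'll fix the concentration throughout and take five readings, about 10 seconds apart, at 25 °C. I'll check the volume distribution for a 10–25 nm peak suggesting free polymer.
2. I'll heat to 60 °C without stopping, at 10 °C/min or more, and log the sample's real rate.
3. After about 30 seconds I'll take five readings, allowing longer if they drift in water.
4. I'll cool to 25 °C and confirm recovery, completing three to five cycles.
5. To find the transition, I'll run a separate series at every degree from 30 to 36 °C, then 38, 40 and 60 °C. It will probably end larger. Its effective rate is the step size divided by all the time spent ramping, holding and reading.
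6. If the endpoints differ, I'll run continuous ramps from 0.1 °C/min up to our maximum, resetting at 25 °C each time, and fit hot diameter as d = a − b·log₁₀(rate). That relationship has thin support, so I need my own coefficients and a look at the fit.
7. I'll report 100×(1 − hot diameter/cold diameter) from the jumps, with rate, weighting, medium and time since heating.

In saline I mustn't wait for a plateau, since aggregation can run for hours. I'll read promptly beside a water control. If the cold size doesn't return, the precipitate may need a long spell in the fridge.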